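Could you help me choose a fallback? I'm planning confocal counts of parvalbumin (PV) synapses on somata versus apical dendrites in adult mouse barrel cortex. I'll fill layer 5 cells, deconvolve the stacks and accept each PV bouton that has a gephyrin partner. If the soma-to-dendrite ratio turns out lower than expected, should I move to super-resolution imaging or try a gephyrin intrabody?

Both fallbacks keep the same condition for acceptance, and a condition modeled on strong examples goes on excluding weak ones however you refine other steps. In metabolite mass spectrometry, once an initial intensity filter has discarded faint ions, loosening a later noise threshold can't bring them back.

Gephyrin is your initial filter. It's undetectable at about a tenth of dendritic PV synapses and a fifth to a third of somatic ones, enough to depress your ratio by roughly 10–25%. Sharper images won't reveal what the rule excludes, and intrabodies also leave many somatic contacts unmarked.

I'd change the definition now. Count PV contacts containing VGAT or synapsin that face GABA-A receptor α1 on the filled cell, beginning with a 0.15 µm maximum gap. That criterion still needs validating for confocal work, so measure what it misses in each compartment, ideally by correlative electron microscopy. Remove chance appositions and divide each count by its own detection rate before taking the ratio.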